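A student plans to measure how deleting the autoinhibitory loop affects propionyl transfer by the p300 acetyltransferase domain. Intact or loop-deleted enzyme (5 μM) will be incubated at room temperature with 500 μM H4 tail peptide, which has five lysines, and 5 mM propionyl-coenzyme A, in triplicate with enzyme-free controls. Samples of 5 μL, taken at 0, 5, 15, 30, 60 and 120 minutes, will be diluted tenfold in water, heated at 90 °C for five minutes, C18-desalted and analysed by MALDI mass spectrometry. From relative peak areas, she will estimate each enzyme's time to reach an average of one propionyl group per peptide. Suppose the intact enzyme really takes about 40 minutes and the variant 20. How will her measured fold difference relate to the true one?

The obvious reading is that she will measure about 40 and 20 minutes and report a twofold difference.

What could undo this is that MALDI peak areas are not exact molar fractions. Each propionyl group neutralises a lysine and makes the peptide more hydrophobic, which can alter both its recovery from C18 and its ionisation. If modified forms are over-represented, the apparent average will reach one too early, and if they are under-represented, too late.

For this to change the ratio, however, the bias would have to act differently on the two reactions. Both use the same peptide and work-up, and she is timing their arrival at the same degree of modification. Provided the deletion mainly changes speed, as expected for a regulatory loop, both pass through essentially the same mixtures of products. If an apparent average of one really corresponded to 0.8, she would simply be timing both enzymes to 0.8. With steady rates, that would give roughly 32 and 16 minutes, which is still twofold.

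Her sampling also suits the comparison. The variant should cross the threshold between 15 and 30 minutes and the intact enzyme between 30 and 60, at equivalent positions in each interval, so interpolation treats them alike.

The obvious reading of the ratio holds. The absolute times may be somewhat shifted, but her measured difference should be close to the true twofold, within replicate scatter.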